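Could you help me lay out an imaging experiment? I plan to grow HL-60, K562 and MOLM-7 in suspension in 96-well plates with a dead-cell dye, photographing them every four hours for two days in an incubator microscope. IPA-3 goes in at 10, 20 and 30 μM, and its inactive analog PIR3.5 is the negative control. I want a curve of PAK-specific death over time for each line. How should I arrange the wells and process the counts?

Give every line its own DMSO, PIR3.5 and IPA-3 wells, seeded from one culture, and compare PIR3.5 with DMSO at each dose before using it as a control. It is mild in most leukemia lines, but for unknown reasons 20 μM for 48 hours can kill about 90% of HL-60 cells, while IPA-3 kills about 30%. Your wells will show whether that holds for your stock and doses.

Plot all three dead-cell fractions separately. Where PIR3.5 tracks DMSO, it is usable, though that doesn't prove PAK dependence. Where it kills substantially, neither subtract its curve nor call IPA-3 off-target, because the compounds need not share side effects.

Seed all lines at one density, and check exposure, since equal doses give different amounts of cell-associated IPA-3. After one hour, run dye-free samples through a flow cytometer at 405 nm excitation and 450 nm emission. Subtract the untreated mean and divide by cell volume.

In any line that PIR3.5 kills, set it aside, check a second lot, and pursue the mechanism with an unrelated PAK inhibitor and genetic depletion.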